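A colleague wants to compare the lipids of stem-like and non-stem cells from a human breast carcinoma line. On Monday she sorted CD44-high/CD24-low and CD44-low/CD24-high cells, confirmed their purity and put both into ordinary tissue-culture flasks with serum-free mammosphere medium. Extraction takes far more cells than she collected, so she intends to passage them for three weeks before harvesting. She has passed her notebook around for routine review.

Move both fractions into serum-containing medium now, or sort again if few cells remain. Use DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Grown attached in this, both fractions of ras-transformed mammary epithelial cells can hold their phenotypes for about a month.

Her choice is understandable, but mammosphere medium enriches stem-like cells in suspension largely because the others die. On plastic, it lets stem-like cells produce epithelial CD44-low/CD24-high progeny within two weeks, while the sorted non-stem fraction perishes. She risks extracting lipids from a mixture and having nothing to compare it with.

The evidence comes from a different line, and results vary between laboratories. Before committing to a harvest, she should grow both fractions in each medium for 14 days and compare viability, markers and morphology. The final expansion should start above 99.5% purity, with CD44 and CD24 checked against parental cells weekly and on extraction day. Epithelial islands or rising CD24 should prompt a review of the medium before another sort.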